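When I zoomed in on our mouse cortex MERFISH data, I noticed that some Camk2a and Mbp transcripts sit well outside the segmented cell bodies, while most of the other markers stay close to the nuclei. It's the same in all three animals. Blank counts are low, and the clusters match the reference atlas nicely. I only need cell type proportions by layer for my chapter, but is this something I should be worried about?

No, that is what healthy cortex should look like. Camk2a mRNA is transported into the dendrites of excitatory neurons, and Mbp mRNA into oligodendrocyte processes, where it is translated near the myelin. Segmentation mostly captures cell bodies, so both leave plenty of transcripts outside the outlines. With the other markers staying near nuclei, low blanks and the same pattern in three animals, you have good reason to trust it.

Your proportions depend on finding and labelling each cell body, and the transcripts inside are enough for that. Keep your current segmentation and leave the outside transcripts unassigned. Expanding the boundaries to capture them would mainly give cells RNA from their neighbours' processes.

A little of that happens anyway, so expect some Mbp in neurons in the deep layers and near the white matter, and some Camk2a in glia. Just avoid calling a cell type from either gene alone. Use Sox10 or Olig2 to support the oligodendrocyte lineage and Slc17a7 for excitatory neurons, if they are on your panel.

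Go ahead and calculate the proportions by layer for each animal, treating the three animals as your replicates. For the methods, one sentence will do: "Transcripts outside segmented cell bodies, including process-localized Camk2a and Mbp, were excluded from cell type assignment."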